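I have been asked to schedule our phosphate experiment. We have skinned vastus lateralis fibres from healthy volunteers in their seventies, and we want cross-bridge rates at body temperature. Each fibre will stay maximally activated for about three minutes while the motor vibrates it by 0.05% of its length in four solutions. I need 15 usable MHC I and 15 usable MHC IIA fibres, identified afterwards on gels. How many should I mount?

My instinct is to budget for most fast fibres failing at 37°C, but their reputed fragility seems to depend on protocol. With glutaraldehyde-fixed ends, a first activation at 15°C and our tiny oscillations, I can expect to exclude about 5% of either type. I will use all three precautions and stay at 37°C.

Abundance therefore sets my workload. If 35% are MHC I, I need 15/(0.95 × 0.35), or 46 fibres, rising to 49 at 12% exclusion. The evidence comes from one laboratory, so I will track our losses by type.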